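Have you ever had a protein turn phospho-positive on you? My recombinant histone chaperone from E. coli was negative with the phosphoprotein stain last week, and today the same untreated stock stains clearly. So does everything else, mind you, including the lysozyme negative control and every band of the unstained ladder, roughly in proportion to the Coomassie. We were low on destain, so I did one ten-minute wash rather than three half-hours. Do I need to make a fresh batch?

No, there's no reason to make a fresh batch. With lysozyme and the whole ladder staining in proportion to the Coomassie, you're seeing nonspecific dye that one short wash didn't remove.

If the gel hasn't been in Coomassie yet, give it the full three 30-minute destains, rinse in water and reimage. Otherwise, run a new gel with the same stock. If this is Pro-Q Diamond, you can make the destain yourself from 20% acetonitrile and 50 mM sodium acetate at pH 4.0.

Include ovalbumin or casein as a positive control. It should stay bright while your chaperone fades to about the level of lysozyme for the same amount of protein.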